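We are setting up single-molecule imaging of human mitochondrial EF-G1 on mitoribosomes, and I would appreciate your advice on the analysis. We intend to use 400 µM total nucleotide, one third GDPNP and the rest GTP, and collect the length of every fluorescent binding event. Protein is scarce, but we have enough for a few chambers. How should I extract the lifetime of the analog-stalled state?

Spend one chamber on a second mixture. For EF-G on E. coli ribosomes, stalls can become several times longer as the analog:GTP ratio rises, probably because bound analog is slowly replaced by GTP. Your factor may or may not behave that way, and a single mixture cannot tell you.

Record your planned 1:2 condition, a 3:1 condition with 300 µM GDPNP and 100 µM GTP, and a GTP-only control, all under the same illumination. Measure bleaching too, since it can mask a difference. If dwells approach the bleaching lifetime, first try dimming until that lifetime is roughly ten times the longest expected dwell.

Fit two exponentials per mixture by maximum likelihood, censoring truncated events and freeing the slow lifetime and fraction. Provided both mixtures give plenty of stalls, fix normal release from the control and compare shared against separate stall lifetimes.

Quote both concentrations either way. If a shared value fits well and lies far below the bleaching lifetime, use it between these ratios. If 3:1 gives longer stalls, report two values and lengthen the recordings.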